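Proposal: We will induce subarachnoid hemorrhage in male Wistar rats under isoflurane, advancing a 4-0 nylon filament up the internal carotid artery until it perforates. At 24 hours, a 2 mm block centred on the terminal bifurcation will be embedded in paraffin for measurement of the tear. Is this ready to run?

Review: Not quite. The block assumes that an unseen probe reaches its intended destination. A stiff tip in a curving passage may go through the wall before it gets there.

If the rat carotid turns sharply enough, your tear could be left in the skull while you section intact artery. This is only a suspicion, drawn from mice. In C57Bl/6 animals, the filament usually exits the proximal intracranial carotid, probably because the vessel bends just inside the skull. The site varies, and probably depends on strain or filament size.

Please add a pilot in freshly euthanized Wistars with your 4-0 filament. Perforate, leave it in place, remove the calvarium, ease the brain back and trace the filament from the carotid canal. This should show where your tears lie. Until then, plan to collect from the canal's inner opening to beyond the bifurcation.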